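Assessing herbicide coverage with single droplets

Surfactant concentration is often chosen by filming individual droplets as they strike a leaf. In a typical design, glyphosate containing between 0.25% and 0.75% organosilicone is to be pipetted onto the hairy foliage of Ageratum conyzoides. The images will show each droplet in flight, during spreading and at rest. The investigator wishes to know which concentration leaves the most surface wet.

In this system, the highest concentration wets approximately a tenth to a third more leaf than the lowest, yet its spreading factor, spread diameter over imaged pre-impact diameter, is smaller. The likeliest cause is enclosed air inflating the denominator.

Begin by filming about 20 droplets of each extreme formulation at the largest volume and height. Look for bubbles, which can also enlarge footprints, and compare diameters with (6V/π)^(1/3) for liquid volume V. Try excluding bubbly droplets unless the real spray contains them. Then choose by measured settled area at equal liquid volume, release height and time.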